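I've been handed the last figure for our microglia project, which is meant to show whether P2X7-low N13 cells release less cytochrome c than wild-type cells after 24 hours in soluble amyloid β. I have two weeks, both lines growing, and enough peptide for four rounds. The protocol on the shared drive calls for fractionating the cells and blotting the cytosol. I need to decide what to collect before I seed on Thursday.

What I need is the amount that leaves the mitochondria, and the shared protocol gives me only what remains in the cytosol. For this pair those disagree. Wild-type cells lose something like a third more, yet their cytosolic level is slightly lower. I could use up all the peptide and get the order backwards.

So I'll keep the mitochondrial pellets. Each round needs treated and untreated dishes of both lines, at 10^6 cells per 10 cm dish, with both fractions blotted. My first try at a number will be 100 × (1 − treated/untreated) on mitochondrial cytochrome c divided by VDAC. I must check that amyloid leaves VDAC alone. The axis should say "loss", because I can't separate release from degradation or reduced synthesis.

Where does the rest go? Microvesicles are the best guess, but sicker wild-type cells could be leaking and shedding bits of mitochondria. Pelleting the medium wouldn't tell those apart, and I shouldn't write that P2X7 drives export.

The figure doesn't depend on that answer. I'll seed four dishes per round and plot mitochondrial loss for each line.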